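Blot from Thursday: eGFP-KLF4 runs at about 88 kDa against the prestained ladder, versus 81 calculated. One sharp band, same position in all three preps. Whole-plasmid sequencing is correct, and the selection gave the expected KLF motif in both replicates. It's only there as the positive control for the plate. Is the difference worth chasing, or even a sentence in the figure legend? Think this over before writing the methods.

No, it isn't worth chasing or explaining in the legend. A difference of about 9% is ordinary for SDS-PAGE, since prestained markers are approximate and proline-rich proteins such as KLF4 often run a little slowly. The correct sequence, one reproducible band and the expected motif in both replicates are all you need from a positive control.

For the write-up, routine details are enough:

- In the legend, identify the band as eGFP-KLF4 (calculated mass 81 kDa), and mark the ladder positions on the blot.
- In the methods, name the gel, ladder and antibody, and say that the construct was verified by whole-plasmid sequencing and gave the expected KLF motif in both replicates.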